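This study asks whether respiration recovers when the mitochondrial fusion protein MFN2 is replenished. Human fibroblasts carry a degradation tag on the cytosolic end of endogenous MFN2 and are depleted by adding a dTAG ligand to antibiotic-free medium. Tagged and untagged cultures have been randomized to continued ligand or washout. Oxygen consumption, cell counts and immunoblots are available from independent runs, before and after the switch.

We will model oxygen consumption per cell, blocking by run, and test the genotype × washout interaction. Improvement accompanying MFN2's return will count as rescue.

That inference can fail with doxycycline, whose inhibition of mitochondrial translation may selectively burden deficient cells. Such systems call for near-normal expression of a knockdown-resistant transgene under continued drug, although reports conflict and sensitivity should be checked locally. Depletion here uses a degrader ligand without doxycycline, so washout remains the primary comparison. We will verify protein recovery on the immunoblots.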